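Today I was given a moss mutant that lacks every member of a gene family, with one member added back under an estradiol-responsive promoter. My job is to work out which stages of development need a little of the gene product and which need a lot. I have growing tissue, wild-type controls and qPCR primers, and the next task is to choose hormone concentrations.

Tenfold dilutions could hide the order I am after, because XVE/LexA rescue can finish below 1 nM, changing state with each doubling. I will try 0, 0.02, 0.07, 0.2, 0.4, 0.6, 0.9 and 5 nM. That range has thin support and lines differ, so I also need 1 µM before calling anything a plateau or failure. If it adds expression or rescue, I will titrate between 1 nM and 1 µM. Phenotypes will set my thresholds, since RT-qPCR may blur the low doses and expression may never reach the wild-type family total.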